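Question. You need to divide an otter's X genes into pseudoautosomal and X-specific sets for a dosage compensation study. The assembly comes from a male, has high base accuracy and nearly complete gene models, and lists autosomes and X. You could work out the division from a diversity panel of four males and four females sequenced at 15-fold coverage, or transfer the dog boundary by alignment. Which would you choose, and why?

Model answer. Poor annotation is the usual fear in a wild species, but these gene models are nearly complete. More troubling is that the task allows two categories, while the source DNA contained a third. Material with no category of its own can be absorbed into the others during assembly, and sorting by position simply inherits the mistake.

The third category here is Y-specific sequence. If any has been joined to the otter X, the dog boundary will put it into one of the two sets, especially where Y genes resemble their X partners. Their silence in females would then pull that set's female:male expression ratio down and distort the estimate of compensation. This is only a possibility in the otter, but alignment to dog cannot settle it.

Choose the panel, because an assembly lacking a named Y may still contain megabases of it. Scale each animal's depth to its autosomes, retain zero-coverage sites, and compare the sexes window by window on every chromosome. On X, female:male ratios near two indicate X-specific sequence, and those near one indicate pseudoautosomal sequence. Ratios under about 0.3 anywhere indicate candidate Y. Since true Y sometimes exceeds that value, use Sry as a positive control and leave intermediate regions unclassified. Confirm the candidates by male-specific PCR, and exclude their genes from both sets and from the autosomal baseline.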